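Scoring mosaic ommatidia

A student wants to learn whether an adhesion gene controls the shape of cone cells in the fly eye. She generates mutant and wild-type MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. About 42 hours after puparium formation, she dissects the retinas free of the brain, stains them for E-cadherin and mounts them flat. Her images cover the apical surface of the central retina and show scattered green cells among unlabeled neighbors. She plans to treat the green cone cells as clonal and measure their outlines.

Her plan is sound. Before equating GFP with clone membership, it is worth asking whether anything else in the image could be labeled. With these same transgenes, that happens in larval eye-brain preparations. Bolwig's nerve, the larval optic nerve, remains GFP-positive despite Tub-Gal80, and its path through the optic stalk into the brain lets it pass for a clonal axon.

This student is imaging the apical surface of an isolated pupal retina. Her field contains neither stalk nor brain, and each object she measures is a cell recognized by its position in an ommatidium. There is no nerve to exclude, and the lack of a green bundle says nothing about the quality of her dissection.

She should therefore identify cone cells in the E-cadherin channel, record which are green, and measure their apical areas and contact lengths. She should then average the measurements within each retina and compare mutant with wild-type clones of the same age, using one retina per animal and scoring without knowing the genotype.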